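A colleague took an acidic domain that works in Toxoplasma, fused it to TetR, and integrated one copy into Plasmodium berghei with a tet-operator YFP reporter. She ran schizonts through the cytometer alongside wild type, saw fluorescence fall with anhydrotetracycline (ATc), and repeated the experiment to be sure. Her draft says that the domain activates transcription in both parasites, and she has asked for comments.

The claim is premature. Bare TetR can drive such a reporter in P. berghei, and ATc would silence that too, so essentially all her signal could be baseline, however repeatable. She should build a single-copy TetR-only line with the same locus, promoters and reporter, and confirm similar protein levels. Untreated schizont means then give fold activation as (fusion − wild type) / (TetR-only − wild type). Only a significant excess over TetR-only across independent experiments supports her sentence. For now, she has ATc-repressible expression with the domain's contribution undetermined.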